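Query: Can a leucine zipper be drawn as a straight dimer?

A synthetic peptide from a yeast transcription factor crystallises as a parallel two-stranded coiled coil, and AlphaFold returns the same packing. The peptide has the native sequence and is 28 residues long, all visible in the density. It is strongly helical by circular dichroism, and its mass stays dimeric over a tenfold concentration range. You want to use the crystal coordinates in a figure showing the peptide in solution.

Yes, use the coordinates. Agreement among a crystal, a prediction and a mass can mislead when the chains are long enough to fold into hairpins and pair as a short four-helix bundle. Such cases need length and thickness from solution X-ray scattering. This peptide has only 28 residues, so a turn would leave two arms of fewer than two heptads each, too little for a natural zipper to form a credible competing bundle. Draw the ordinary parallel dimer, about 40 Å long, and cite the structure, helicity and mass in the legend.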